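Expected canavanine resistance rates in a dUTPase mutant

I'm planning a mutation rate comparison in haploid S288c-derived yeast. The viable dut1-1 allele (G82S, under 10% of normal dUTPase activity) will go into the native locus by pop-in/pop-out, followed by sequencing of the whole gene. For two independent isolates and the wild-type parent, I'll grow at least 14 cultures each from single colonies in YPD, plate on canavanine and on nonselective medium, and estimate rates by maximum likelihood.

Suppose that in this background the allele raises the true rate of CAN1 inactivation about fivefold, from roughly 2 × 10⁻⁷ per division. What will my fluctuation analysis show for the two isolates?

What I'm counting on canavanine is cells that have lost Can1 permease function. Resistance arises almost entirely through CAN1, and low dUTPase offers no obvious alternative route. If the allele did nothing, I'd see all three strains near 2 × 10⁻⁷.

Could a suppressor hide the increase? Sequencing DUT1 wouldn't reveal one elsewhere, such as a change in uracil excision. But it would have to arise and take over during a short construction, and do so in both independent isolates to mislead me. With a viable allele and limited passaging, that seems unlikely, and a single affected isolate would show up as disagreement between them.

I also wonder about slower growth or reduced viability. The nonselective plates correct for final viable numbers, and although extra cell death can inflate the apparent rate per division, it would have to be substantial to distort a fivefold effect.

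I therefore expect both isolates to come out near 1 × 10⁻⁶ per division, about five times the parent. With 14 or more cultures, I'd roughly anticipate estimates of fourfold to sevenfold, with confidence intervals that overlap each other and sit clearly above the wild type's.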